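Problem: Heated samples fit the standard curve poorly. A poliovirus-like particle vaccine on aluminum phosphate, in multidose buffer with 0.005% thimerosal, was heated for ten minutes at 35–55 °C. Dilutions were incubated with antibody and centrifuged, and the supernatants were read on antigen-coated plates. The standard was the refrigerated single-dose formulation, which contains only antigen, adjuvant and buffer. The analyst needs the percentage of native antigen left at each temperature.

Likely cause: The samples contain thimerosal and the standard does not. Centrifugation removes aluminum, but dissolved thimerosal reaches the plate, where it can lower the maximum optical density (OD) and change the slope. Damage to the coating antigen or antibody is suspected. Because low OD reads as more antigen, this standard could hide losses.

Confirmation: Run both formulations unheated, and compare their plateaus and slopes without constraining the fits.

Remedy: Use the multidose formulation, kept at 4 °C, as the reference, matching antigen, adjuvant, buffer and thimerosal. Dilute it identically beside the heated samples. Fit it to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration. Hold its plateaus and slope fixed when fitting the heated samples. Percent remaining is 100 × reference EC50/sample EC50.

Verification: Check that the samples now follow the reference's shape, known dilutions recover at 80–120%, and relative standard deviations are within 20%. Repeat the affected runs, because the size of the bias is not established well enough to correct old values.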